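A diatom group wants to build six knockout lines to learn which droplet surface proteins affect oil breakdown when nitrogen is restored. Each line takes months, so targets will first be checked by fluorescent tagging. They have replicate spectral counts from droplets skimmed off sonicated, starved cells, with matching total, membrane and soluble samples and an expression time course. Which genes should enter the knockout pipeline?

The customary filter demands enrichment comparable to a known coat protein's, but that protein may be unenriched even in usable material.

To see why, note that counts C scale roughly with amount times length L. A protein's share is therefore A = (C/L) / Σ(C/L), summing over the sample. Suppose it forms a fraction s of true droplet protein, and droplet protein forms fractions p of the isolate and q of a control. Then A is about sp, and enrichment is sp/sq = p/q. Debris lowers p, while shed coat raises q, so the ratio can approach one. Yet A still preserves the order of s among residents.

Consequently, high A should suffice for selection. Average it across replicates for proteins with at least two peptides and detection in every isolate. Remove evident contaminants and tag from the top, using enrichment to settle close calls while retaining some unenriched candidates. Do not reorder for induction or hydrophobic segments. Accept the material if droplets are intact and the marker is abundant.

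This mixing explanation is untested and the ranking provisional, so commit to knockouts only after fusions colocalize with stained lipid.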